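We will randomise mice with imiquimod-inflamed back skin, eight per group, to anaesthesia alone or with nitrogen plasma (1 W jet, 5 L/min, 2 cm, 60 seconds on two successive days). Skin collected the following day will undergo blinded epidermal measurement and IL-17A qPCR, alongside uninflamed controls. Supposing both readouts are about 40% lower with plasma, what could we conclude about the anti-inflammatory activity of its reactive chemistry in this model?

A plasma jet delivers heat and moving gas along with reactive species, so the interpretation depends on whether either could plausibly produce a 40% reduction.

Heating can be bounded from the settings. Nitrogen at 5 L/min is roughly 0.1 g/s, with a heat capacity near 1 J per gram per degree. Even if the entire watt became heat in the gas, its mean temperature would rise by only about 10 °C. Gas supplied at room temperature would leave at roughly 30 to 35 °C, close to skin temperature, and would mix with cooler air over the 2 cm gap. A thermal effect within a minute would require skin temperatures above roughly 40 °C, so overheating is not a credible explanation.

The gas stream is also absent from the anaesthesia control, and could briefly cool the skin, dry it or displace surface oxygen. However, the exposure totals two minutes, the tissue remains perfused, and temperature and oxygenation should recover within minutes. Those disturbances would have to reduce both epidermal thickness and IL-17A expression substantially a day later. That is unlikely, and drying would tend to aggravate an impaired barrier. A sham with gas flowing and the discharge off would exclude this formally.

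Provided that the inflamed controls are clearly elevated above uninflamed skin, the result would show that this plasma treatment reduces imiquimod-induced epidermal thickening and IL-17A expression at the time sampled. Agreement between a structural and a cytokine readout supports a real anti-inflammatory effect, with reactive chemistry the likeliest cause. That attribution remains an inference, since the experiment tests the discharge as a whole, and it would not identify the active species or establish how long the benefit lasts.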